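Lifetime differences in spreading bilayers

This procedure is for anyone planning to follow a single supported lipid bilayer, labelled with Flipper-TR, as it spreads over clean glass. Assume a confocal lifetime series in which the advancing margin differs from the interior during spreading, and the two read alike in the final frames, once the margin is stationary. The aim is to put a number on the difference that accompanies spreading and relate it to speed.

These data arise as lipid spreads from a deposit across the glass and the microscope times the photons emitted by the probe. Flipper-TR lifetime responds to lipid packing, so each frame maps the state of the sheet as a mean arrival time and a photon count at every pixel.

In basal images of cells on glass, comparing edge with interior can mislead, since a narrow rim reads high even when the edge retracts or actin is arrested. Here the difference disappears when movement ends. There is no standing edge contribution to mistake for an effect of spreading, and ordinary subtraction is appropriate.

1. Outline the bilayer in each intensity image, leaving out bare glass and the source deposit. Working from intensity keeps the lifetime values from influencing where you draw the boundary.
2. Define a band of fixed width along the advancing margin, including its outermost pixels. They carry part of the signal being measured, and a constant width makes frames comparable.
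3. Define an interior region well behind that band, using the same placement rule throughout. This gives every frame a reference recorded under identical conditions.
4. Calculate each region's lifetime as Σ(nτ)/Σn, with τ the pixel's mean arrival time and n its photon count. Pixels with more photons provide better estimates and deserve more weight.
5. Subtract the interior lifetime from the margin lifetime. Retain the sign, because it records which region reads higher.
6. Divide the margin's displacement between frames by the elapsed time, so that each lifetime difference has a matching speed.
7. Summarize each preparation separately, since successive frames of one bilayer are repeated observations of the same sample. Plot margin-minus-interior lifetime against time and speed, and report it in nanoseconds as the difference associated with spreading.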